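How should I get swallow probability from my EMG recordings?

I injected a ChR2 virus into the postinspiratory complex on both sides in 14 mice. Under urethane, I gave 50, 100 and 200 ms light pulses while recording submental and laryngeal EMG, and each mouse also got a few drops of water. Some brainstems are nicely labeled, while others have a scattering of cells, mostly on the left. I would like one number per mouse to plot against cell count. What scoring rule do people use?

The natural first try is to call it a swallow whenever both channels cross a threshold, assuming that poor expression will just leave the submental channel quiet. But sparse, uneven expression can drive both muscle groups in reversed order, so your worst injections could earn high scores.

Instead, subtract submental peak time from laryngeal peak time on each trial. Then regress burst duration on pulse duration for each mouse and pattern, and use four labels:

- Swallows have a positive lag, outlast short pulses and have a slope near zero.
- Atypical mixed responses have clear bursts on both channels and a negative lag. They stay within the pulse and lengthen with it.
- Laryngeal activation also follows the pulse but is mainly laryngeal.
- No response means neither channel bursts.

Flag ambiguous trials, and confirm that your water swallows pass on timing, whatever their size. Divide swallows alone by total trials, and plot atypical mice separately. Evidence for the reversal is limited, so check it against blind cell counts from each side.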